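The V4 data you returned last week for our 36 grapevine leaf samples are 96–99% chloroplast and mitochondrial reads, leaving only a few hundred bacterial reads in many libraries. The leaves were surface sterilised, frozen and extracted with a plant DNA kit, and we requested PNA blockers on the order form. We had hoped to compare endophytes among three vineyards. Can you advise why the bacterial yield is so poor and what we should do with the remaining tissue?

Most likely, sterilised grapevine leaves hold so few bacteria that organelle DNA dominates despite blocking. However, your figures also resemble unblocked libraries, so we should first confirm that both PNAs were added and match your host reads.

Please keep the tissue at −80 °C while we retest a few existing extracts with and without PNAs, at about 1 and 2.5 µM with a 78 °C clamping step. We would also try 799F/1193R, which largely avoids chloroplasts and gives a larger mitochondrial band that can be removed on a gel. That is the likeliest fix, though all 36 would need rerunning with blanks.

If both fail, extract petioles and midribs, or enrich bacteria by differential centrifugation. A few hundred reads won't support a reliable vineyard comparison, and deeper sequencing only helps if bacterial signal clearly exceeds the blanks.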